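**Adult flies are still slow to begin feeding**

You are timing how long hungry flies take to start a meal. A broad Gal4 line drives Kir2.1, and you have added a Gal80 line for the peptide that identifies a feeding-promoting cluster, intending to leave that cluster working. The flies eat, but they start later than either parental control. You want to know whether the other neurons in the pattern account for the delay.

**Possible cause:** The cluster may remain partly silenced. Its signature peptide's promoter need not supply enough Gal80 for your driver, and eating does not prove full protection.

**Remedy:** Try Gal80 lines from other genes the cluster expresses, since these may suppress better. Combine each, including the original, with your own driver and UAS-mCD8-GFP. Stain adults of testing age, and choose a line that leaves the crucial cells peptide-positive and GFP-negative while the targets retain GFP. Note any cells it misses, then repeat the timing with parental and no-Gal80 controls.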